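Can a method be dependable and still keep missing the same thing? A PCR test that counts gene copies can overlook any copy with a variant where its primer must attach. The count comes out one short, however many times it is repeated.

Cloning a balanced mixture of synthetic DNA can also leave many designs scarce. The reason is unknown, but collecting more bacterial colonies helps little. Both procedures favour some sequences, and persistence doesn't undo the preference.

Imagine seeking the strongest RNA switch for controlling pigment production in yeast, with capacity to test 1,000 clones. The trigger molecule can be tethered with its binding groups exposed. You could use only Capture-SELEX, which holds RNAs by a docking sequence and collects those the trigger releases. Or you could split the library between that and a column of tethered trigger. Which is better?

Docking is the equivalent of primer attachment, and testing more clones is the equivalent of collecting more colonies. RNAs that tuck the docking sequence into their own structure get rinsed away, so capture alone may crown a runner-up.

Split the library. Capture enriches switches efficiently, but its discards can include the strongest, though nobody knows how frequently. Run about ten column rounds alongside seven capture rounds, and sample roughly 100 clones per pool. Then devote the remaining tests to late column pools. These may look inert overall, so judge clones individually and retest any that stand out.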